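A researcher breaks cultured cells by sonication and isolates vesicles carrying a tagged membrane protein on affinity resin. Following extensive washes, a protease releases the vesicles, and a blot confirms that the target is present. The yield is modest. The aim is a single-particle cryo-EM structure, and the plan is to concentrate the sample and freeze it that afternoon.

1. Nothing separates the vesicles from smaller material after release. Why does that matter?

Leftover protease, proteins and fragments probably add background, so even thoroughly washed vesicles can image poorly.

2. What should precede freezing?

Run the eluate through a size-exclusion column such as Superose 6, pool the void peak and concentrate it. Vesicles emerge together while smaller material lags, which can markedly improve contrast and distribution.

3. How can the benefit be confirmed?

Because evidence is thin, image samples from before and after the column, matching vesicle concentration and ice thickness.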